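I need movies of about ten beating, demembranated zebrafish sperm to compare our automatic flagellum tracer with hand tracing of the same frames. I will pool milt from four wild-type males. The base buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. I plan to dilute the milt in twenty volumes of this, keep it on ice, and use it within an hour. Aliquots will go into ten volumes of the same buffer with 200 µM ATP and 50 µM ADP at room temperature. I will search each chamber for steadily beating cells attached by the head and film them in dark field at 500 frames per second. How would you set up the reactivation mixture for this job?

What your comparison needs is a clearly visible flagellum that stays in focus and beats with realistic bends. Both tracings use the same frames, so a beat that differs somewhat from that of a living sperm affects them equally. Choosing steady cells stuck by the head would bias a study of sperm physiology, but here even a low reactivation rate should leave far more than ten candidates in milt from four males.

The chemistry suits that purpose. Adding one volume to ten gives about 180 µM ATP and 45 µM ADP, with magnesium in ample excess to supply dynein with MgATP. That should drive a slower beat than in an intact cell, which helps you, and even at 50 Hz you would have ten frames per cycle. A little ADP generally supports steady beating, DTT protects the motors from oxidation, and EGTA keeps calcium low, favoring more symmetric waves. With the milt diluted over two hundredfold, ATP is unlikely to run down during a brief search and recording.

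Could the cells stop before you find them? Intact zebrafish sperm swim for only a minute or so after activation, but that reflects their limited energy reserves and osmotic damage in fresh water. Yours will have no functioning membrane and will draw ATP from the bath. Keeping NP-40 in the second buffer is also reasonable, because axonemes tolerate nonionic detergent well. Some may deteriorate during the hour on ice, though that would mostly cost searching time. Additives such as cAMP or an ATP regenerating system might improve the proportion beating or its duration, but you need little of either, and the first chamber will show you whether you have enough.

I would make the mixture just as you describe, with 200 µM ATP and 50 µM ADP in the base buffer at room temperature. I cannot predict the percentage that will reactivate, but I would be surprised if it kept you from getting ten usable movies.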